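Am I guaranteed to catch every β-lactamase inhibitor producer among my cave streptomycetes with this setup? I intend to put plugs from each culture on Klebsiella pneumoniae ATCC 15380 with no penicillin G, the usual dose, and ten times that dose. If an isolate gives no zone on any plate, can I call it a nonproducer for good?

No, although your design is the right one. Using 0, 6 and 60 µg/mL catches activity like that of soy-grown Streptomyces pratensis, which shows mainly at 60 and can be overlooked at 6 despite a working S. clavuligerus control. That benefit may not extend to other inhibitors. Growth conditions also count: even S. pratensis is negative on some agars, and on soy agar by day 12. Run your three doses, check that the lawn is even at 60, and report blanks as “not detected on this medium at this age.”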